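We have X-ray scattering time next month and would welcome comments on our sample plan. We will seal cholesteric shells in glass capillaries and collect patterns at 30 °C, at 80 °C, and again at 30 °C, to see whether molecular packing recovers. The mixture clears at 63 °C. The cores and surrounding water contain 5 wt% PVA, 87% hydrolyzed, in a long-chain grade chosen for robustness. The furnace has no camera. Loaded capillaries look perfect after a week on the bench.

Change the PVA before you travel. Your last pattern follows a return from isotropic to cholesteric, when shells in 80–89% hydrolyzed grades can burst within seconds. Long chains do not prevent this, and bench storage never tests it. Inside a closed furnace, you could unknowingly measure collapsed droplets.

Prepare both aqueous phases with 5 wt% of 99+% hydrolyzed PVA, 85–124 kg/mol, dissolved at 90–95 °C. It also holds anchoring tangential until clearing. A 98% grade at 13–23 kg/mol is an alternative if a few focal conic domains are acceptable.

Then put one loaded capillary on a microscope hot stage. Count the shells, confirm the clearing onset while approaching at about 0.3 K/min, complete your program with video running before cooling, and count again. Do this even with the new grade, since support for it is qualitative and confined to one mixture family.

At the instrument, use a fresh capillary per cycle, as repeated survival is unestablished, and inspect each afterward. Expect intact shells to return with randomly oriented helices, even if local packing recovers.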